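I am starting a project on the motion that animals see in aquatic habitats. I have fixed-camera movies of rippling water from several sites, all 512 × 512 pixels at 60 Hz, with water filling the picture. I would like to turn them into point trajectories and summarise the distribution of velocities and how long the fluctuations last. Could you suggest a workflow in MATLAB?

Use the Kanade-Lucas-Tomasi tracker, but give it a very large window and only one pyramid level. Your scenes have no distinct objects, and under those conditions the standard 31-pixel window with three levels can send points far from where they belong. Most likely, a ripple changes shape and another becomes the better match. You would see overly broad, heavy-tailed velocities that lose correlation too quickly. Making the window more local does nothing to resolve that ambiguity.

First, construct `vision.PointTracker` with `BlockSize` at `[129 129]` and `NumPyramidLevels` at 1. Many ripples then contribute to every estimate, and remote matches are out of range. The slower run is worth accepting.

Second, put `MaxBidirectionalError` at 8 pixels. Water seldom retraces as precisely as a solid, so a 0.25-pixel check may leave you only a minority of trajectories.

Third, call `detectMinEigenFeatures` halfway through a 65-frame stretch. Track to the end, then restart from the middle and track to the beginning. Doing this for many stretches collects more of the briefly visible features.

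Fourth, test a short sample before processing every site. I can offer only qualitative support for these settings, from a handful of movies. Draw the tracks over the footage for windows near 31, 65 and 129 pixels, examine abrupt velocity spikes, and write down what share of tracks finish. Choose a smaller size only if it jumps just as seldom. Add a level only when genuine movement escapes the tracker.

Fifth, obtain velocities from x(t+1) − x(t) and subtract their average over all of a movie's trajectories before calculating histograms and autocorrelations. Using each trajectory's average would produce a false negative correlation at long delays.

When you report, explain that the picture's motion may differ from the flow, that fine movements are averaged away, and that overlapping windows are dependent. Selecting finished tracks also tends to bias variance and kurtosis downward.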